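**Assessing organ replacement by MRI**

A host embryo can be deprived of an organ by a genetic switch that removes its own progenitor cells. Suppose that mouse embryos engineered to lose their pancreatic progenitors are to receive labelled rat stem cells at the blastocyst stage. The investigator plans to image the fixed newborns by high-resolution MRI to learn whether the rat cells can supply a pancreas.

Images of newborns come only from embryos that completed gestation, and these may exclude the successes. In Osr1-null mice, rat kidneys require tail chimerism above roughly 30–40%, yet strongly chimeric embryos never progress beyond E14.5. Whether this pancreatic host faces a similar conflict needs checking.

Examine a few litters shortly after the pancreas forms and one or two at term. Record viability and genotype, measure donor contribution by flow cytometry, and plot organ presence against it. Absence among weak chimeras alone settles nothing. Commit to neonatal MRI only if rescued hosts are alive at term.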